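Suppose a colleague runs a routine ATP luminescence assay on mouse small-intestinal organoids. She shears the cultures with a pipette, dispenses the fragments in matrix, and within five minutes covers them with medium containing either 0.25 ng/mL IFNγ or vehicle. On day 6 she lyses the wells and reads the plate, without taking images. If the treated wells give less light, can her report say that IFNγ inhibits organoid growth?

That conclusion would go beyond her data, chiefly because of when she dosed. An otherwise tolerated dose of IFNγ can reduce establishment when it reaches these fragments straight after mechanical passaging. Luminescence pools the whole well, so fewer organoids of normal size can give the same signal as a normal number of stunted ones. The reason for the early sensitivity is unsettled. Newly injured stem cells may be vulnerable, or more cytokine may get in before the fragments close or the matrix sets.

The essential repair is to seed in normal growth medium and wait 90 minutes before dosing, which avoids the drop in viable counts at this concentration. Since her interpretation depends on timing, she should build the repeat as follows.

1. Divide one passage among four groups of three wells, and record how many fragments each well receives.
2. Give one group 0.25 ng/mL IFNγ and another vehicle within five minutes.
3. Start the other two groups in normal growth medium, and give them IFNγ or vehicle after 90 minutes.
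4. On day 6, before lysis, count viable organoids and image them to measure their individual areas.
5. Divide each well's viable count by its number of seeded fragments, and compare each IFNγ group with the vehicle group dosed at the same time.

If only immediate treatment lowers that ratio, she should keep the delay and attribute the missing organoids to reduced establishment. If both timings lower it, she should try a 24-hour wait and a lower dose. The areas in the delayed wells will show whether the organoids themselves end up smaller.

Waiting does hide early effects, so immediate treatment would be right for a project on establishment or acute injury. Hers is about growth. She should withhold the claim for now and base the report on wells dosed after the wait.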